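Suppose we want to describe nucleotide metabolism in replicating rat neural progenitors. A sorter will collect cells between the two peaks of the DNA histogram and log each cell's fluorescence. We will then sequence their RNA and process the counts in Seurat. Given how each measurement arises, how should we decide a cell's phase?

Replication doubles DNA, so intermediate fluorescence reflects a partly copied genome. Seurat instead computes S and G2/M expression scores relative to the dataset, assigning G1 whenever both are negative. A G1 call therefore requires no positive evidence of G1. Indeed, most DNA-verified S-phase CBMS1 mouse stem cells receive it when scored alone.

Whether rat progenitors behave likewise needs checking, so compare each cell's label with its fluorescence. Frequent G1 calls in clear mid-S reveal the problem, and phasing by logged DNA content is the first remedy to try. Where the two conflict, follow the DNA.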